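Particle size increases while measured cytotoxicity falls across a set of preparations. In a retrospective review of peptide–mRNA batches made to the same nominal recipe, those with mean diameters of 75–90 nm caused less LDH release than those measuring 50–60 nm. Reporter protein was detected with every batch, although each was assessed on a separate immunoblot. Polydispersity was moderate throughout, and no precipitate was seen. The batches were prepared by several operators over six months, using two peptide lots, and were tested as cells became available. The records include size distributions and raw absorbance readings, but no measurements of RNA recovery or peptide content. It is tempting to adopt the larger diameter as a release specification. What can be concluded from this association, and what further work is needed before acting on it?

You can conclude that larger batches were associated with lower LDH readings, but not that size caused the difference or that those batches are better. I wouldn't set a specification yet.

My first suspicion is storage time, since batches were tested as cells became available. Amphipathic peptide particles can grow and become gentler over weeks at 4 °C while still expressing well, so diameter may simply mark age. Free peptide, which damages membranes, may gradually join the particles or stick to the tube, though the mechanism is uncertain and your peptide may behave differently.

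Larger batches may also have delivered less peptide, through lot differences in content or losses during preparation. Cell density, passage and operator could also explain the pattern. Separate immunoblots cannot establish equal potency, so the gentler batches may simply deliver less.

Start by replotting the records by time from mixing to testing, lot, operator and date, normalising LDH to each plate's untreated and full-lysis controls where available. An association that disappears within lots or age groups points to confounding.

Then have one operator make at least three independent batches from one lot, store them for a month at 4 °C and test them beside fresh ones on the same plate and blot. Vary mixing to compare sizes at equal age. Measure RNA recovery by RiboGreen after dissociating the complexes, and both total and free peptide. Compare dose responses on the same cells, with quantitative reporter measurements and a second viability assay. Spike particles into lysate to check for LDH interference.

Adopt a size range if larger particles remain less toxic at matched age and expression and this holds with the second lot. If storage time, free peptide or recovery predicts toxicity better, specify that instead.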